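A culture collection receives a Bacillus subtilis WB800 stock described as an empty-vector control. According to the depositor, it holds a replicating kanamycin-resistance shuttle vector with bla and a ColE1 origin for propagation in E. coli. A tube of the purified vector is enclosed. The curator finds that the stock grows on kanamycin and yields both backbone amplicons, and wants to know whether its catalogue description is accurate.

The right test follows from asking which cells could generate each observation.

Begin with untransformed WB800. Its ispA locus holds a pBR322-derived plasmid with bla, ColE1, a large part of tetA, and cat. WB800N retains this DNA, with neo breaking cat. Both amplicons are therefore predicted before any vector enters.

Next consider uptake. Competent cells import linear single strands and usually need rare multimers to reconstruct a circle. Matching chromosomal sequence provides another outcome, in which the marker integrates. Its frequency is unmeasured, so each stock needs checking.

| Cell | Backbone PCR | Kanamycin growth | Free plasmid |
|---|---|---|---|
| Untransformed | Yes | No | No |
| Integrant only | Yes | Yes | No |
| Plasmid carrier | Yes | Yes | Yes |

Only the last column distinguishes the two resistant types. The curator should therefore miniprep the deposit and plain WB800 after lysozyme treatment (1 mg/mL, 37 °C, 30 minutes), then compare uncut and digested DNA with the enclosed vector. Acceptance requires free plasmid and the entire fragment pattern, found in the deposit but not the host. Otherwise, the control should be rebuilt, preferably in a remnant-free strain such as KO7.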